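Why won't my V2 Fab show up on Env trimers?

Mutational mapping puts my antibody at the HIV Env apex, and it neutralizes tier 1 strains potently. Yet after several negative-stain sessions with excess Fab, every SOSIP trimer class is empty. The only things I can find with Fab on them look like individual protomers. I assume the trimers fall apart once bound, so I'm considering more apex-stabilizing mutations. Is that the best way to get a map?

Tightening the apex could make this harder. Some V2 antibodies need occluded-open Env, where the protomers swing outward but remain together and V1V2 continues to cover V3. They cannot reach their site on closed trimers, so you see them only on loose protomers. Removing the N156 glycan, which helps stabilize the apex, can make intact complexes easy to find.

Start by checking neutralization with and without N156. Improvement on losing it, sometimes around 100-fold, is the best clue, especially alongside strand C dependence and weak tier 2 activity. If your antibody needs N156, as canonical apex broadly neutralizing antibodies usually do, don't expect a rescue. If it improves, proceed as follows.

1. Build a reconstruction from your Fab-protomer particles and align it to closed and occluded-open trimers. Collisions with adjacent protomers in just the closed model argue for a more open antigen.
2. Put N156Q into your soluble trimer. Keep its existing stabilization, and keep N160, whose loss can weaken binding.
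3. Measure PGT145 binding before committing the prep to that resin. Some N156 mutants are barely recognized and give more non-native particles, and it is unclear whether strain, substitution or stabilization decides this. With weak binding, consider 2G12 affinity if your Env binds 2G12. Finish either route with size exclusion.
4. Confirm by EM that you have intact trimers before adding Fab.
5. Try 36 µg Fab plus 10 µg trimer in 100 µL at 22°C overnight. After diluting, crosslink for five minutes with 0.08% glutaraldehyde, then quench with Tris, concentrate and stain.
6. Fit both trimer models to your map, and verify that the earlier Fab-protomer volume matches in epitope and angle.
7. Image the matched parent with Fab to isolate the glycan's effect, and the mutant without Fab to see whether it opens unaided. Bound structures cannot tell you whether Fab causes opening or captures it.

This rests on a few macaque Fabs at low resolution, and strain may contribute. If the trimers stay empty, switch Env backgrounds and repeat the purification checks.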